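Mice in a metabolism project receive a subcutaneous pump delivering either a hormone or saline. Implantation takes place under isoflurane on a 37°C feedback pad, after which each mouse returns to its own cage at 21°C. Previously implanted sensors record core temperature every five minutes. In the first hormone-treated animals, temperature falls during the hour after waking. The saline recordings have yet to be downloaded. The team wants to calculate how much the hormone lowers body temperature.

Most people would subtract each reading from 37°C and credit the difference to the hormone. To see why that fails, write:

Treated temperature = baseline − recovery cooling + hormone effect.

Recovery cooling occurs because isoflurane dilates skin vessels and depresses heat production, and regulation can remain weak after waking. The pad hides this until it is removed. Saline mice experience it too:

Saline temperature = baseline − recovery cooling.

Subtraction gives the estimate we need: hormone effect = mean treated temperature − mean saline temperature, at the same time after waking. Also compare each mouse's minimum, time to minimum, and time below a preset threshold, since averaging blurs troughs.

Rats can lose 2–3°C in such a room, but those figures may not transfer to mice, so read the size from the saline traces.

This difference describes the hormone in cooled, recovering animals. To test it without that cooling, repeat with cages half over a 37°C mat for about six hours. Record cage-side air temperature, log through 24 hours, and verify that controls stay normothermic.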